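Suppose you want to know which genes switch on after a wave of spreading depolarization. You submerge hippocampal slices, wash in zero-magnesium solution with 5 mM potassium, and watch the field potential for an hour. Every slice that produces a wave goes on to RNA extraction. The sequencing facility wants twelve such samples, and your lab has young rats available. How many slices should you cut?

In this solution, the animal and the chamber largely determine whether a wave ever comes. Submerged rat tissue mostly gives you seizure-like bursting, and neither youth nor flow underneath rescues your yield. You could cut for weeks and collect nothing.

So take mice, perfuse both surfaces, and divide the samples you need by the expected yield. Twelve divided by roughly 0.8 is fifteen slices. Perfuse only the top, and you divide by roughly 0.2, which makes sixty. Those yields are not widely replicated, so try your own rig before booking the sequencer.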